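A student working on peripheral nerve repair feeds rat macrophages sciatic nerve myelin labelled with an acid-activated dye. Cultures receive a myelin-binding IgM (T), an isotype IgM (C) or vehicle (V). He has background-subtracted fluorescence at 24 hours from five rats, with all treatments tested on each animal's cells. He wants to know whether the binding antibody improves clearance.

**What would most people calculate first, and why might it mislead?**
They would calculate T/C. If control IgM suppresses uptake, even an inactive antibody scores above 1.

**What should decide his conclusion?**
He should calculate T/V and T/C per rat, obtaining confidence intervals from their logs and back-transforming. Increased uptake requires a T/V interval above 1. Specificity additionally requires a T/C interval above 1.

**Can he assume his control suppresses uptake?**
No, the sparse evidence concerns microglia. He should measure C/V in his macrophages and report it alongside the other ratios.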